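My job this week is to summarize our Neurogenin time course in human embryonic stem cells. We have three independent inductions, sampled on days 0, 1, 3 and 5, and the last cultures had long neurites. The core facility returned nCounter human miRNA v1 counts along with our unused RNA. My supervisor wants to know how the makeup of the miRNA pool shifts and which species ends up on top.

I should write down what I expect before sorting anything: miR-302 family members early, and miR-124 and miR-9 late. Then I will look for each in the probe list and unfiltered counts. The v1 kit can be blind to miR-124 even when it dominates. If it made up three quarters of my final pool, every other share would come out four times too large. The evidence for that gap is slim, so my own qPCR will decide.

I will assay miR-124, any other expected absentees, and miR-302a and miR-96 as anchors linking the platforms. Since miR-302a may fade to background, I will add spares to keep two usable anchors per sample. After positive-control normalization, I will compare fold changes of detected species with ΔΔCq against 5S rRNA.

If miR-124 was missed, each sample gets anchor counts × 2^(anchor Cq − miR-124 Cq), averaged over anchors. I will substitute that, label it qPCR-derived, and redo totals, shares and ranks. Without synthetic standards the percentages remain approximate, so I will report the anchors' spread and see whether each gives the same winner.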